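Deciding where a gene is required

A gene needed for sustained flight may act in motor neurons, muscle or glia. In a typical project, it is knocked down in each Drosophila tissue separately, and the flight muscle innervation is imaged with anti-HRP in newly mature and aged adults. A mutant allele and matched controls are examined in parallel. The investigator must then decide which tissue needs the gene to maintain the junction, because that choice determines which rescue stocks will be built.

Most people first look for the knockdown that shortens the arbor, or whose length change resembles the mutant's. Either rule can select the wrong tissue. HRP reports membrane, which can persist or spread while synapses are lost. Length also shifts in different directions with background and type of perturbation, so an allele and a knockdown of one gene may disagree.

Assign the tissue by what the boutons contain. Prepare both ages with Synapsin and dPak as additional labels, keeping fiber, position and imaging depth constant. Define the bouton population in the HRP image before viewing either marker. Retention is 100 × marker-positive boutons / all boutons, with positivity defined once from young controls.

For each knockdown, test the genotype-by-age interaction against its own driver-matched control. A tissue in which knockdown accelerates marker loss is a candidate for rescue, whether its arbors grew or shrank. More than one tissue may qualify.

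Measure flight as well, because staining alone cannot establish function. Tissue-specific patterns are thinly documented, so run a small pilot before committing to new stocks.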